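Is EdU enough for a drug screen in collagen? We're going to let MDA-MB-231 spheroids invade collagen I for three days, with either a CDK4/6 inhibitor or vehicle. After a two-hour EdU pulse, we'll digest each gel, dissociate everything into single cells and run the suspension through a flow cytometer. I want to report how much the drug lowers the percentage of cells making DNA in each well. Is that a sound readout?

**Best answer:** Yes, the EdU-positive percentage measures just what you want to report.

EdU can mislead in these cultures when someone uses it to say where along an invading strand cells divide. DNA synthesis concentrates among followers, but cells move toward the tip during G2, so leaders divide most often despite their low labeling. Labs differ on that finding, so people who map divisions should compare EdU with a mitotic marker in their own strands.

You are dissociating the whole well and asking about DNA synthesis. A cell that takes up EdU counts once in your total whether it sat at the tip, at the rear or in the spheroid core. Nothing in your conclusion depends on its position, so you need no additional marker.

Keep the pulse and the digestion the same for every well. Gate on single cells, set the threshold with your usual no-EdU control, and divide the EdU-positive count by the total count. Then compare drug with vehicle across your replicates and report the change in the percentage of cells synthesizing DNA.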